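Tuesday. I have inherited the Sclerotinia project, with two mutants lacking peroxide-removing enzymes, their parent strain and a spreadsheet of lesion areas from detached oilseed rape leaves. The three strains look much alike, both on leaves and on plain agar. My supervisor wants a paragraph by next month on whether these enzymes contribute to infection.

Each lesion arises from one fungus meeting one tissue's defences, so my numbers describe that pairing. In Botrytis, detached tomato can mask antioxidant defects visible on other, intact hosts. Whether Sclerotinia behaves similarly needs a pilot.

I will infect several hosts in parallel, including attached and detached rape, normalise to the parent within host and run, and test strain × host. If defects appear, I will check whether burst-impaired Arabidopsis raises the mutant/parent ratio above that on normal plants. Meanwhile, I can only write "no defect detected on detached rape leaves."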